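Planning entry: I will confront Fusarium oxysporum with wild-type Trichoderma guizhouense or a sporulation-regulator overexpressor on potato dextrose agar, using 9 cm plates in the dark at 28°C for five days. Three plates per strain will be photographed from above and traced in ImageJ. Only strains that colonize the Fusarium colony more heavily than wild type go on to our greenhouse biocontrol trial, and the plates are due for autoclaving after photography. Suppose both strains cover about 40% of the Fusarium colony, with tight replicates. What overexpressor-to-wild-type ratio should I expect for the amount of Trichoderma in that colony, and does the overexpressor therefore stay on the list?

Start with what a photograph records. Tracing tells you how far visible Trichoderma has spread across the Fusarium colony. Dividing 40% by 40% gives an area ratio of one, but turning that into an amount assumes that both strains put the same quantity of fungus into each square centimeter.

Now compare the strains over their five days. They share the medium, temperature and opponent, so those are unlikely to bias the comparison. The intended difference, however, is a sporulation regulator, which can change branching, aerial growth and spore production without moving the colony edge. Darkness may widen that difference, because light normally encourages Trichoderma to sporulate and an overexpressor may need less encouragement. One strain could form a thin film and the other a dense layer within identical outlines.

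Would the tight replicates protect you? They show that the tracing is repeatable, but every photograph has the same blind spot for thickness and for hyphae inside the Fusarium colony. More plates would not fix that. Judging greenness would not help either, since pigment mostly reports mature spores. Extra sporulation makes a greater amount plausible, although it could also come at the expense of hyphae.

Your selection rule concerns how heavily the colony is colonized, so you need to measure the material itself. Trichoderma-specific quantitative PCR counts genome copies from both hyphae and spores, including those hidden from the camera. Taking the whole Fusarium colony avoids choosing an unrepresentative patch, and it must happen before autoclaving destroys the evidence.

Keep the overexpressor on the list for now. I lean toward a ratio above one, with low confidence, because equal coverage cannot supply the number. Before autoclaving, cut out and freeze each whole Fusarium colony with its agar, then measure Trichoderma DNA per colony by quantitative PCR. Advance the strain only if it exceeds wild type.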